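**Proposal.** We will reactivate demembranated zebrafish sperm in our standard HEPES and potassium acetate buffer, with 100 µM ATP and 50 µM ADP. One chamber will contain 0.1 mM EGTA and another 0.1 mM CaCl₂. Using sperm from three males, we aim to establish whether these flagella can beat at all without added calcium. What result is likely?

**Review.** Applying one setting to both arms can penalise them unevenly, much as padding training genes with extra DNA hurts one gene-finding program and spares another. That may well occur here. In zebrafish, increasing ATP reduces reactivation most sharply in calcium, so at 100 µM your calcium chamber will probably show fewer moving cells than it could.

But such a handicap misleads only when the conclusion rests on ranking the arms. Yours rests on whether any flagella beat in EGTA, which a poor showing in the other chamber cannot change. Expect them to do so, with almost symmetrical waves, and run the experiment as proposed.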